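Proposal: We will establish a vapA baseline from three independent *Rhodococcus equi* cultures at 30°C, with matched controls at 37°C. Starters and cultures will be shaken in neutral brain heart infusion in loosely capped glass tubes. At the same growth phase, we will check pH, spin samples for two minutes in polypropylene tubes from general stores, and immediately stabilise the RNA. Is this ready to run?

Review: Growth rates may differ between temperatures, but harvesting by phase deals with that.

I also noticed that live cells will meet a consumable of unspecified origin. Such supplies can vary between batches in ways that masquerade as biology. Some lots of plastic raise vapA mRNA about 70-fold at 30°C, which would inflate this baseline and hide most of the temperature response.

That problem arises when cultures grow or are held in plastic, however. Yours grow in glass from the starter onward, as a low-expression reference should. They touch polypropylene only for a brief spin before stabilisation, which is an acceptable use. There is no need to screen the centrifuge tubes, so please proceed as proposed.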